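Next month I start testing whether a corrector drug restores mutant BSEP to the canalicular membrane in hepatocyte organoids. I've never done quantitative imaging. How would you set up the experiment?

I'd measure the fraction of BSEP at canaliculi outlined by a separate marker, and ask whether the drug moves it toward wild type. Spend your first run checking that you can separate untreated mutant from wild type, since rescue will be undetectable otherwise.

1. Include wild type and mutant, ideally isogenic, each with vehicle and drug. A knockout is the best antibody control. Culture at about 28 to 30 °C or 1 to 2 mM 4-phenylbutyrate can serve as a positive control, though neither rescues every mutant.
2. Start with five concentrations in threefold steps around the expected potency, for 24 and 48 hours. Keep DMSO constant at 0.1% or less, and check viability.
3. Fix in 4% paraformaldehyde for about 30 minutes, permeabilize, and stain for BSEP, ZO-1, F-actin and nuclei. Removing the matrix first improves antibody penetration.
4. Collect confocal stacks with a high-NA water or silicone objective, roughly 100 nm pixels and 0.3 to 0.5 µm steps. Set exposure on the brightest sample and keep it fixed. Choose 15 to 20 organoids per condition at similar depths, without viewing BSEP.
5. In Fiji, outline canaliculi from the bright actin bordered by ZO-1, using coded files. Divide background-subtracted BSEP in that mask by the total in the surrounding cells, including the mask. Record total BSEP and lumen size too, so that increased expression or swelling isn't mistaken for trafficking.
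6. Repeat in at least three or four independent cultures, and use those as your n.

Confocal can't distinguish inserted protein from vesicles just beneath the membrane, so back it up with a blot for mature, glycosylated BSEP and a fluorescent bile acid transport assay, using the knockout to confirm that transport depends on BSEP. If the organoids prove too thick or variable, sandwich cultures are easier for the dose response.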